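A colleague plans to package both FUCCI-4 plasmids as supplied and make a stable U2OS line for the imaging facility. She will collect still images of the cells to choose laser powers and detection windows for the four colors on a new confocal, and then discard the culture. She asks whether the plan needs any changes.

The plan is sound. H1-Maroon1 is normally deleted when a stable line will report cell cycle timing over days, because it may slow U2OS proliferation. These cells, however, will serve only to configure imaging channels. Their growth rate has no bearing on where a detection window belongs, and she has no need to isolate cycling G1 cells. Removing the histone marker would also take away the far-red signal she needs for the fourth channel. She should package both plasmids unchanged and set up the confocal with all four reporters.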